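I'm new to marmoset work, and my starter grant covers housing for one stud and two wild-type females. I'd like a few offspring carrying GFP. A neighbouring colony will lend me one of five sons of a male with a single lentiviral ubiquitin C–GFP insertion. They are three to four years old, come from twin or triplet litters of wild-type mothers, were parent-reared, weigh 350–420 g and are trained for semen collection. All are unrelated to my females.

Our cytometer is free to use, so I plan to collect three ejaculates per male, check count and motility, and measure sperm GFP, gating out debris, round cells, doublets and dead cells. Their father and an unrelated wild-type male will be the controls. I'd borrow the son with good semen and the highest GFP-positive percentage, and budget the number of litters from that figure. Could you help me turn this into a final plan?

The main risk is that a green sperm need not carry the GFP gene. Each son has a one-in-two chance of inheriting the insertion, and a carrier should pass it to half his sperm. However, developing sperm inherit cytoplasm from diploid precursors and share RNA and protein through cytoplasmic bridges. A carrier could therefore read nearly 100 percent positive while transmitting to only half his offspring, leaving you with half the litters you need in your budget. The father would show the same effect, so that control would not correct it.

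Differences among carriers may mostly reflect how much cytoplasm their sperm retain, and a true carrier could even look negative because mature sperm keep so little. Your wild-type control and gates deal reasonably with autofluorescence and round cells, but cannot tell inherited DNA from shared protein.

Ordinary blood genotyping would not settle it either. Marmoset littermates exchange blood-forming cells in the womb, so a noncarrier can test positive through a carrier twin. I am much less sure that such exchange contributes appreciably to sperm, but measuring sperm DNA covers that possibility too.

Keep the three collections and the count and motility checks, but replace the fluorescence ranking with digital PCR for GFP against a single-copy autosomal gene. Use swim-up or gradient-purified sperm, checked for freedom from round cells, with the same two control males. Borrow the son with the best semen among those near 0.5 GFP copies per haploid genome, and borrow none if all are negative, which has about a 3 percent chance. Budget on half the offspring being carriers. With two surviving young per litter, four litters, two per female, should yield about four carriers, with roughly an 86 percent chance of at least three.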